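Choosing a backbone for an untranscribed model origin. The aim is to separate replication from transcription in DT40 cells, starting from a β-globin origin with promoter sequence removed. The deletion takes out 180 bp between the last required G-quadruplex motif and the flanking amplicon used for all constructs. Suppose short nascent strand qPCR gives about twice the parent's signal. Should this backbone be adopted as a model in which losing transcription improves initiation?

Nascent strand signal depends on where it is measured. A shortened β-globin origin in DT40 reads roughly twofold higher when the amplicon is less than 200 bp nearer the motifs, so this result cannot show that losing transcription helps.

Design a pair about 180 bp further into the deletion construct's flank, restoring the parent's motif-to-amplicon distance. Calibrate each pair on its own line's genomic DNA and repeat the comparison. Expect most of the excess to disappear, leaving an active origin about as strong as its parent. Judge the backbone on that reading.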